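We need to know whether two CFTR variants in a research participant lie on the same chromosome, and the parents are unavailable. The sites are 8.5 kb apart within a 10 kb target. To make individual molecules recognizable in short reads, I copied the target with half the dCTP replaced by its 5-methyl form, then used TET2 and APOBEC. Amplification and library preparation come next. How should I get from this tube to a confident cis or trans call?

Your call depends on molecules that span both variants, so first secure the long PCR by putting 5-methyl-dCTP into that reaction as well. With ordinary nucleotides, converted DNA this long may give little or no intact product. The methylated nucleotide can restore efficient amplification and leaves the identifying patterns unchanged.

Start with 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of each remaining dNTP. Use a uracil-reading long-range enzyme that incorporates the analogue, extending at 65–68 °C for 10–15 minutes. Support for this comes from a single locus and is qualitative, so run an ordinary-dNTP reaction beside it. Compare them on a gel between 15 and 30 cycles, and keep the earliest sufficient 10 kb product.

Sequence to at least 100-fold per template, assemble by pattern, and recover the original bases using an unconverted aliquot. Take care with C/T or G/A variants, which conversion can mimic. Discard molecules that switch haplotype, then build each consensus from at least ten templates. Report cis if one consensus carries both variants, and trans if each carries one.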